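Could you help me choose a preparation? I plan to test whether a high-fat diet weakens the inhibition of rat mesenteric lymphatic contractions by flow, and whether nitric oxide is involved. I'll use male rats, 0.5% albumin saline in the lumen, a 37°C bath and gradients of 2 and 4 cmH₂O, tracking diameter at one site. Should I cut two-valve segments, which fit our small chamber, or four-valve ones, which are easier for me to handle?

Your options get the same driving pressure, but may not feel the same stimulus. Whenever a test is pitched for an easy responder, a harder one can stay below threshold and appear to lack the response altogether. Embryonic neurons show this on stripes of guidance protein: a coating that repels one population leaves another evenly scattered, although it gathers on stripes five times stronger.

Here the harder responder is the longer vessel, probably because its extra resistance leaves too little shear to release much nitric oxide. With control vessels already near zero inhibition, the diet would have nothing to reduce, and you could wrongly call it harmless.

Take the two-valve segments. Most slow down in your saline at these gradients, whereas healthy ones with three or four valves rarely do. The evidence is limited, so pilot your rig. Most long segments respond if given 1 mM luminal L-arginine, but you don't need length, and arginine often defeats the synthesis blocker L-NAME. Leave it out, and repeat the flow steps before and after 20–30 minutes in 100 µM L-NAME.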